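A label can help create the pattern that I see. Today's reading concerned budding yeast, where internal proteins carrying the blue tag mTagBFP2 sometimes also ring the cell surface. Nobody knows why. Untagged cells and membrane markers don't expose the artefact, so the test is to substitute another tag. Controls that never vary the label can't clear it.

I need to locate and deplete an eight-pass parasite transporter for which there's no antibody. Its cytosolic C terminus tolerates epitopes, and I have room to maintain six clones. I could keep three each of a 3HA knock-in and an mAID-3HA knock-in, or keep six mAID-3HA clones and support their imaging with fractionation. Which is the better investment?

Six clones and a fractionation resemble the yeast membrane marker, confirming where one fusion sits. They could all agree on the wrong organelle. The mechanisms needn't be related, but mAID-3HA can leave most of a transporter misplaced, probably in the Golgi, in normally growing cells and at a terminus where small tags work. That rests on one protein, though I have no grounds to exempt mine.

I'll take three of each, with parent, linker and untranslated region matched. Location will come from the 3HA clones. For each untreated cell, I'll divide background-subtracted signal within each organelle marker's mask by the total, and judge differences between lines against clone variation. Only then will the degron clones go into depletion experiments, backed by degron-free rescue and an independent knockdown.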